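Dear student,

A spore researcher naturally assumes that ultraviolet absorbance in a boiled extract reflects dipicolinic acid, a major spore ingredient. But other substances absorb at that wavelength, and a buffer blank contains none of them. A mutant nearly devoid of the acid can look well stocked.

Someone imaging tumors likewise trusts an enzyme-triggered probe to stay dark until activated. In fact it glows a little anyway, and wherever it collects after the baseline image, it suggests enzyme activity. Both people rely on a reference that omits part of what the instrument sees. Now to your proposal.

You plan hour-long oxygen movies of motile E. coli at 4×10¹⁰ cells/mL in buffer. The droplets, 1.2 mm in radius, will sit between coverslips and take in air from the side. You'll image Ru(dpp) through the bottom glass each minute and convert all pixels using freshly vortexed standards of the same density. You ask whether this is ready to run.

Your standards omit something as well, namely where the cells end up. Oxygen will reach only about 400 µm inward. Beyond that, the bacteria will cease swimming and drop into a light-scattering bed in front of the objective. Like the spores' extra absorbers, this bed is absent from your reference, and like the collecting probe, it changes with time. Since oxygen also dims your dye, your movies would show oxygen in the anoxic centre.

Please make one change first. No blank subtraction restores that lost light, and your density correction won't do so reliably, so find the core without using the dye. Add bright-field to every time point, draw the core's boundary on each image, and check at high power that the cells inside are immotile. Mark that region "inferred anoxic", and apply your calibration only to the motile shell.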